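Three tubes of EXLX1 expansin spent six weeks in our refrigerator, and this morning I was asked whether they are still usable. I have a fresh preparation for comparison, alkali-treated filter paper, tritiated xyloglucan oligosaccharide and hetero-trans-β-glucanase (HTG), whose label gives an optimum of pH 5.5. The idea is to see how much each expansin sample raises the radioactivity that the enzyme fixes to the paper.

Even fresh expansin could look dead at 5.5, where it hardly stimulates HTG. I expect the clearest effect at pH 4.5 and a middling one at 6–6.8. Since that pattern has little independent confirmation, I will first run fresh expansin against buffer at 4.5, 5.5, 6 and 6.8. Wherever the blank-subtracted ratio is reproducibly highest, with counts comfortably above background, I will read the stored samples against a fresh dose curve. Bovine serum albumin stays in throughout at 0.33 mg/ml, so that inactive protein cannot pass as active. True stimulation withstands a large excess.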